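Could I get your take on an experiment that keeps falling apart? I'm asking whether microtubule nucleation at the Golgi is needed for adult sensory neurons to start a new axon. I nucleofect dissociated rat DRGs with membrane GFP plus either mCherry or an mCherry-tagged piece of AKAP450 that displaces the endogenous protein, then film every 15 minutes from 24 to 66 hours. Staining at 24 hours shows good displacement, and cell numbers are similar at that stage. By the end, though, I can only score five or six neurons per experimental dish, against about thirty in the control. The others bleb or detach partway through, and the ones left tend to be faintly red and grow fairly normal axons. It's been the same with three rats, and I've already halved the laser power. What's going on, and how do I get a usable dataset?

The fragment is most likely killing the neurons over time, leaving survivors that express too little to displace AKAP450. Their normal axons therefore can't tell you whether Golgi nucleation is dispensable. I'd use CRISPR knockout of AKAP450 (Akap9) for the long movies, since it acts fast enough in these neurons to test initiation.

1. Nucleofect before plating with membrane GFP and a BFP-marked Cas9/guide plasmid, 0.5 to 1 µg each. Include a non-targeting control and ideally two independent guides.
2. Validate your guides at 48 hours by staining for AKAP450 and GM130, and check Golgi nucleation by nocodazole washout. Don't assume depletion by 24 hours.
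3. Keep your filming window, since axons typically start at 24 to 30 hours, and check that survival matches controls.
4. Rule out residual phototoxicity with an unimaged sister dish. If it survives better, capture the marker only at the start and end, and image GFP every 30 minutes.
5. Keep the fragment for 24-hour staining and brief EB3 movies around 36 hours. Knockout removes the protein everywhere, so these help tie the effect to the Golgi.

Score every viable, initially axonless neuron as initiating, dying first or remaining axonless. Treat death as a competing outcome and the rat as your replicate, then fix and stain the filmed cells to confirm depletion.

In your existing movies, plot red intensity at 24 hours against time of death. If bright cells die first, a half or a quarter of the DNA, or inducible expression, might extend the fragment's window, but you'd need to confirm both displacement and survival.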